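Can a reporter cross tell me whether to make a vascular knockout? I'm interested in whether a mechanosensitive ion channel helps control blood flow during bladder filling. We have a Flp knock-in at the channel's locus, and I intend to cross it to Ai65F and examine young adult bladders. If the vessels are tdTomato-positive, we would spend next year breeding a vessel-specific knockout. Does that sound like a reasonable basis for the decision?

The natural first move is to costain with a vessel marker and take overlap as expression. You could get that overlap even if the channel were absent, because Ai65F lights up many bladder vessels without Flp. The support is imaging that agrees well but hasn't been tallied, and it makes background your likeliest explanation, ahead of present or developmental expression.

Image littermates with and without the driver, holding reporter copy number and acquisition settings constant, and add wild-type bladder for autofluorescence. If vessels are red only with Flp, pursue that as driver-dependent. In either case, run in situ hybridization for the channel with a vessel marker, scoring both fluorescent and dark vessels, since reporters can also miss expressing cells.

Will the littermate comparison definitely settle it? No. If both groups have red vessels, it cannot reveal real expression underneath the background, so the channel is neither confirmed nor excluded.

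Base the breeding decision on the independent assay. Start the knockout if it detects the channel in vessel cells, and otherwise hold off, however bright the vessels look.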